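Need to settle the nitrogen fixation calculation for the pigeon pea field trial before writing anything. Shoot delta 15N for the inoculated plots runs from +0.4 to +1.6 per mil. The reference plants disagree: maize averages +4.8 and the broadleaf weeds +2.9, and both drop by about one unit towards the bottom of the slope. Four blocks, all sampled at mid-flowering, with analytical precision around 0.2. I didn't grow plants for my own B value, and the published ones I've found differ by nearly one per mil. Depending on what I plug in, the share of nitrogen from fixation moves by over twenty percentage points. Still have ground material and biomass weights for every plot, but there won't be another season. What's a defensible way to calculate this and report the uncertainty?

I'll calculate each plot's percentage from fixation as 100 × (reference minus legume)/(reference minus B), using references matched to block and slope position. My main estimate will use the broadleaf weeds, provided they're nonfixers, since they give the conservative answer, and the mean published pigeon pea shoot B, favouring values measured near flowering.

I'll report the mean and 95% confidence interval across four blocks, then separately give a sensitivity range crossing weeds, maize and their average with low, middle and high B. That twenty-point spread is real uncertainty, and rerunning samples won't shrink it.

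For kilograms fixed per hectare, I'll multiply each plot's fraction by its shoot biomass and nitrogen concentration, measuring that on the ground material if needed. I'll claim only treatment differences that survive every scenario.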